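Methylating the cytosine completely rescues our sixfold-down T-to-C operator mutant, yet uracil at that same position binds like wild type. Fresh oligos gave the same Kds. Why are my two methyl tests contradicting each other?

They needn't contradict each other, because the uracil test assumes the complex otherwise stays the same. Removing the methyl can let the protein distort the DNA and possibly recover the lost energy elsewhere. Your rescue, worth about 1.1 kcal/mol, may therefore reflect recognition that uracil hides.

To check, footprint the T, U and methyl-C duplexes (about 60 bp, one strand end-labeled) with DNase I, both free and saturated with protein. Compare the free lanes first. A change near the U that appears only with protein, such as hypersensitivity, means its Kd describes a different complex.

Fresh oligos make a synthesis fault unlikely, leaving three other explanations.

1. The methyl compensates for a different defect in C:G, through a new hydrophobic contact or altered DNA shape. Try 5-bromo-C, which should also rescue if a methyl-sized group is enough. Then pair C and methyl-C with inosine to test whether guanine's minor groove amino group causes the penalty.

2. Your assay has hit its tight-binding limit. If probe concentration is near or above Kd, then T, U and methyl-C can look identical despite real differences. Repeat with tenfold less probe, or raise the salt to weaken binding.

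3. The partner strand is wrong. If you reused the wild-type complement, both cytosines sit opposite A, and you measured rescue of a mismatch. Reanneal with a G-containing complement.

Check the complement and probe concentration first, since those are quickest, then footprint. Rescue with a normal methyl-C footprint supports methyl recognition despite the uracil Kd, though it doesn't prove direct contact, and DNase I can miss rearrangements.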